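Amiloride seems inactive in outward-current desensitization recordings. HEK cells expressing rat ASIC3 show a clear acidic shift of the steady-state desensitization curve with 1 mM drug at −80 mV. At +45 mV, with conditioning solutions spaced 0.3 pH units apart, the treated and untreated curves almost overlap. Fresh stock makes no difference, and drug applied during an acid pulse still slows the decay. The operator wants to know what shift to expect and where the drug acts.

Amiloride's effects on ASIC3 do not share one voltage dependence. Depolarization relieves pore block and most of the midpoint shift, but spares the slowing of decay. Expect a shift near 0.1 units. Borrowing the negative-voltage value can overstate it about fivefold.

1. Space conditioning solutions 0.05–0.1 units apart near the control midpoint, retaining some acidic points.

2. At each voltage, go from pH 8 to 20 seconds of conditioning with or without drug, then test at pH 6 without it. Check longer conditioning, interleave controls, and match calcium and pipette solutions.

3. Fit normalized peaks to 1/[1 + 10^(n(pH50 − pH))] with n free, and compare control-minus-drug midpoints between voltages.

4. Assess fractional block, decay time constant and the pH 7 to pH 6 current ratio individually at both voltages.

A shift that fades along with block suggests a pore contribution, without proving the site. Its loss in E423A would not establish extracellular binding, because that mutation alters drug-free gating. Evidence at intermediate voltages is thin, so measure any you need.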